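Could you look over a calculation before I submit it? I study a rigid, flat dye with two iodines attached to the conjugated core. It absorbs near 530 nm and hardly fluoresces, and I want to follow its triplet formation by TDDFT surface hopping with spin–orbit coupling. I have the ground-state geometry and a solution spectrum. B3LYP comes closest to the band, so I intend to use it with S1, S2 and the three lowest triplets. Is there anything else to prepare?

Yes. Choose the functional by where it puts the iodine excitations, and add those to your dynamics. Your five states are probably all ππ*, with spin–orbit couplings (SOC) of a few cm⁻¹. Excitations from iodine's in-plane lone pairs (nπ*) couple to them by hundreds to over 1,000 cm⁻¹, so they can matter from 2 eV above S1. Because they involve charge transfer, B3LYP tends to drop them by over 1 eV, which your spectrum cannot reveal. Mixing scales roughly as (SOC/gap)², so half the gap means four times the mixing.

1. Run ADC(2) at your geometry for about ten singlets and ten triplets. Keep adding roots until you see nπ* states from both iodines and the lowest πσ* and nσ* excitations into the C–I antibonding orbitals.

2. Run your candidate functionals with the same triple-zeta basis and iodine pseudopotential. Include M06-2X and BHLYP, which have about 50% exact exchange. Use the Tamm–Dancoff approximation if your trajectories will.

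3. Pair the states by their orbitals, and list energy, order, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, with c_ia the normalized excitation amplitudes. A value under 0.3 suggests charge transfer. Look for nπ* states at 0.15–0.2, in nearly degenerate singlet–triplet pairs, and ππ* states at 0.45–0.75.

4. Discard any functional that puts nπ* or σ* states far too low. Rank the others on singlet and triplet ordering and energies. Tolerate an S1 that is 0.4 eV or more too high if you must, and keep B3LYP for a separate absorption spectrum.

5. Read from your table how many states you need to reach the strong couplers, and propagate that many.

6. Recheck energies and SOC on the way to the excited-state minimum, against ADC(2) if you can afford it. Bend the dye out of plane as well, since that lends iodine character to ππ* states and raises their SOC.

This advice rests on few molecules, and you should not expect close agreement with ADC(2). The functional's effect on crossing times is unmeasured, but small trajectory batches with two functionals would show your own sensitivity.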